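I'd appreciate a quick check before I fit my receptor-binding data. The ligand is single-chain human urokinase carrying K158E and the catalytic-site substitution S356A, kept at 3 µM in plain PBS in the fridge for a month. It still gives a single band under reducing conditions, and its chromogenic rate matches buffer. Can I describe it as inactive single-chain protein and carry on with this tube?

You can. Stored K158E is a concern when its catalytic site is intact, because traces of active urokinase appear to cut after residue 158 and create more active enzyme. Your construct also has S356A, which removes the catalytic serine, so even a cleaved molecule could not cut its neighbors. Benzamidine storage and a column before every session would gain you nothing. Take the gel and the flat trace at face value, fit your binding curves as planned, and keep using the stock, naming both substitutions in your methods.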